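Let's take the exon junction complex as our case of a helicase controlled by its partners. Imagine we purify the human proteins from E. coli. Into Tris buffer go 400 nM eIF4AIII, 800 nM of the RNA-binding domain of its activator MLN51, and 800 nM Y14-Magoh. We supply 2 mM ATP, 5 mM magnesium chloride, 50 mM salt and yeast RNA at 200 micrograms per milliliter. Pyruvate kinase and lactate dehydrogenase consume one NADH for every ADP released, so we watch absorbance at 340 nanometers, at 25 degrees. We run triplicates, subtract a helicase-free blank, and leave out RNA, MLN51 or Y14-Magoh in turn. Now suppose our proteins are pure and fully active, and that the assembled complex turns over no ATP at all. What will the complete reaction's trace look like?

Absorbance falls steadily only while ADP keeps being released, so any lasting slope must come from eIF4AIII outside the complex. Is a twofold excess of Y14-Magoh enough to capture it all? Even with every helicase bound, we have 400 nM of each partner to spare, along with abundant ATP and roughly 0.6 mM RNA nucleotides. To leave much enzyme free, the complex would have to fall apart readily. But Y14-Magoh locks the closed helicase onto RNA in a very long-lived assembly, so cycling enzyme is progressively trapped. If we take a rough effective dissociation constant of 10 nM for illustration, only 2 or 3 percent remains free.

We may see a brief decline during assembly, but each round of turnover by the entire enzyme pool consumes just 0.4 micromolar NADH, about 0.0025 absorbance units in a one-centimeter cuvette.

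Once the complex has formed, we therefore see an essentially flat trace after blank subtraction, while the reaction lacking Y14-Magoh slopes steadily downward.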